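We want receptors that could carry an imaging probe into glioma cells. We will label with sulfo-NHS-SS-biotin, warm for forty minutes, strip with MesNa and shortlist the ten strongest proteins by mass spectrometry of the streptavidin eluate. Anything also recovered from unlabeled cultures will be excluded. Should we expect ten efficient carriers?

Sticky beads and naturally biotinylated enzymes are the usual concern, and your unlabeled cultures cover both. However, you are ranking by what remains after a clearing step, and imperfect clearing tends to leave most of whatever was commonest.

A protein with a million surface copies, of which 2% stay tagged, outscores one that brings ten thousand copies inside. Uncleaved surface biotin could therefore win a place for a target that leaves your probe outside.

Whether it will is uncertain, as stripping results differ among labs (under 0.1% to about 2% left in HeLa). Measure your own uptake next to labeled cells that are stripped without ever being warmed. If their signal is troublesome, cap the exposed biotin on intact, chilled cells with 25–50 µg/mL free streptavidin for half an hour, make sure that intracellular staining is retained, and wash five times before lysing. Send the never-warmed cells through the same workflow, and choose your ten from the peptide areas left after subtracting theirs.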